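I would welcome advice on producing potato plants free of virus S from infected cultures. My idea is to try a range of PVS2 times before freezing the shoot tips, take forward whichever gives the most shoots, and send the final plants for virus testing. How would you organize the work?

I would put the effort into pretreating the shoots. Your screen will select an ordinary exposure, and those plants will still have virus S. Very brief exposures give fewer plants, also infected.

Culture the shoots with ribavirin at 100 mg/L for four weeks, then freeze tips after an hour in PVS2. Around one to three tips in ten will regrow, mostly clean. If you must avoid antivirals, precede freezing with a fortnight of 16-hour days at 40°C and nights at 28°C. Between a fifth and two-thirds of those regenerants should be clean.

Should both be impossible, freeze large batches after your customary time and after 135 minutes. The latter forfeits at least 95% of tips for roughly one clean plant in 60 tips, a figure with little evidence behind it. Scale it up only if it gives clean plants and your customary time does not.

Judge every route by RT-qPCR at three months, confirming negatives after three months in the greenhouse. Unless something prevents it, start with ribavirin.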